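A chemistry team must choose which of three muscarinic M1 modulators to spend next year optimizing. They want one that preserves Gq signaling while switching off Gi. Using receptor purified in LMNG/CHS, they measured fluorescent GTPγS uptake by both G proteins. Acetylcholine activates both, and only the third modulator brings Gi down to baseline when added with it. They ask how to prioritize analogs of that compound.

The choice of lead rests on one missing response, so work out what produces it.

For each G protein, the measured response is Δ = signal with ligands − signal without ligands. It depends on how much functional receptor occupies states that activate that partner. Ligands influence that amount, but micelles may also shift those states or destabilize the receptor. A Δ near zero therefore has two possible causes: the modulator excludes Gi, or it does so only in detergent. Healthy Gq activation fits both, even with CHS present.

Separating them requires changing the environment. Before ordering analogs, move the same preparation into 12% DMPC:CHAPSO bicelles (2.8:1). Test both G proteins with no ligand, acetylcholine, each modulator and each combination, at saturation. Compare responses with their ligand-free bicelle baselines using Dunnett's test.

If Gi returns, its loss depends on the environment and cannot justify this lead. If it stays absent in lipid and in cells given both ligands, selectivity is supported and optimization can proceed. Evidence for such rescue is narrow, so either outcome is possible.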